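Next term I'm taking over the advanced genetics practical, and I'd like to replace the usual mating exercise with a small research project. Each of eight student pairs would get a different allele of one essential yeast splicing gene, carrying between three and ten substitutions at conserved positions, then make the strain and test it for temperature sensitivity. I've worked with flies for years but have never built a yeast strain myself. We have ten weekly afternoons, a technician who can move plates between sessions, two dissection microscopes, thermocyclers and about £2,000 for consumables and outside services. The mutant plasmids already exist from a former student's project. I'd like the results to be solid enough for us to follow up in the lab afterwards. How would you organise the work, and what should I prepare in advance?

I'd have students replace one copy in a diploid, sequence it and dissect tetrads, so lethal alleles still give a result. The main trap is recombination within the gene dropping substitutions far from the marker. Reduce it by starting with a heterozygous deletion strain and targeting the deleted copy, selecting a new marker and screening for loss of the old one. Sites can still be lost, probably by repair from the other chromosome, so only call an allele healthy once its haploid sequence shows every substitution.

Transform in week 1, restreak in week 2, check junctions in week 3 and sequence the whole allele from three clones in week 4, with one PCR primer in the marker to exclude the wild-type copy. Sporulate in week 5, dissect in weeks 6 and 7, and score markers in week 8. In week 9, spot tenfold dilutions at 16, 25, 30 and 37°C and sequence the final haploids, leaving week 10 for analysis. Otherwise grow everything at 25°C, and freeze two independent isolates per allele.

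Beforehand, sequence the plasmids, check they have a downstream marker and a few hundred bases of flanking homology, and pilot the whole process with a marked wild-type allele. Borrow a known temperature-sensitive control. Allow roughly £900 for sequencing, £800 for consumables and £300 spare.

Check that your microscopes have tetrad micromanipulators, and have the technician dissect backups, aiming for ten tetrads per clone. If dissection is impractical or an allele keeps losing sites, use plasmid shuffling on 5-FOA, which is easier for beginners. Use a centromeric vector with the native promoter and a matching wild-type control, and integrate the interesting alleles afterwards.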